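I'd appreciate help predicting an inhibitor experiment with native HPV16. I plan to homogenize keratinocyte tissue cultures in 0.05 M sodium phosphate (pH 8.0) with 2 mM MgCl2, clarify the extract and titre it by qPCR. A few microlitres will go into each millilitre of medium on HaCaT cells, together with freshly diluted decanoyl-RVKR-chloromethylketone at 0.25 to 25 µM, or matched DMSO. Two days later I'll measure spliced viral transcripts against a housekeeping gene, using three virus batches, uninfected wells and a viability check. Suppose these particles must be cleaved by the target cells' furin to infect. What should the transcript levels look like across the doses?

Let's draw the chain first. Furin cleaves the minor capsid protein L2, the genome escapes the endosomal system and reaches the nucleus, and only then do we get new spliced transcripts. Now imagine that we got a flat dose response with healthy cells and clean uninfected wells. Particles already cleaved in the tissue could do that, but our premise is that they need the target cells' furin, so we must look elsewhere.

One step our controls can't see is whether the inhibitor lasts. Chloromethylketones decay in medium, especially at alkaline pH, and HPV enters slowly over many hours. However, a few microlitres of 50 mM phosphate per millilitre gives only about 0.1 to 0.3 mM, far too little to shift the medium's pH, and the extract's proteins are diluted just as much. The inhibitor is fresh, arrives with the virus and inactivates furin irreversibly. To erase the effect, even 25 µM would have to become ineffective early enough for new furin to act and for transcription to catch up by 48 hours. Some late escape at low doses is plausible, but full recovery at the top is unlikely.

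We could also be carrying in spliced RNA from the producer tissue, which would give a drug-insensitive signal absent from uninfected wells. It would have to survive a crude homogenate, two days in warm medium and removal of that medium, and still rival new transcription. A small floor is more plausible than a masked response, and a well with neutralizing antibody would measure it.

So we expect normalized spliced transcripts to fall as the dose rises, in all three batches. Inhibition may be slight or partial at 0.25 µM, should be clear in the low micromolar range, and should be strong at 25 µM, as a rough estimate leaving a fifth or less of the DMSO signal. The exact midpoint needs measuring, while housekeeping expression and viability should stay about level.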